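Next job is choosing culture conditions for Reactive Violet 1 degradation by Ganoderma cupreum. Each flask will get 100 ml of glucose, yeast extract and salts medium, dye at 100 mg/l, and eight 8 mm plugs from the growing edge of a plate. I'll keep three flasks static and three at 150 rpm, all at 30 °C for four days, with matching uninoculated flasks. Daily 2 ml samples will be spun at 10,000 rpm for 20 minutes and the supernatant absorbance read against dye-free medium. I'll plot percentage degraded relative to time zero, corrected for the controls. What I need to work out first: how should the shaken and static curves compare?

Let's start with what removes the colour. Ganoderma relies mainly on laccase and related oxidative enzymes, which depend on oxygen. Shaking supplies oxygen and mixes dye, enzyme and growing mycelium, whereas plugs in 100 ml of still medium are limited by diffusion. The static advantage familiar from bacterial azo reduction doesn't apply, and 150 rpm normally produces healthy pellets without much shear damage.

Could we be spinning down intact dye on the mycelium and calling it degraded? Our uninoculated flasks wouldn't reveal that. But each flask holds 10 mg of dye and will grow roughly 0.1–0.3 g of dry biomass, so removing most of it requires tens of milligrams bound per gram and intensely violet mycelium. For a highly soluble sulfonated dye with an actively oxidising fungus, we'd expect binding to be a minor, mostly early contribution. We can check by extracting the final biomass with mildly alkaline aqueous methanol and seeing whether it remains coloured.

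So we expect the shaken curve to rise sooner and more steeply, with the static curve lagging and probably still lower on day four. The gap may narrow once the shaken flasks plateau. We'd label the axis percentage decolourised, since colour loss doesn't establish complete breakdown.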